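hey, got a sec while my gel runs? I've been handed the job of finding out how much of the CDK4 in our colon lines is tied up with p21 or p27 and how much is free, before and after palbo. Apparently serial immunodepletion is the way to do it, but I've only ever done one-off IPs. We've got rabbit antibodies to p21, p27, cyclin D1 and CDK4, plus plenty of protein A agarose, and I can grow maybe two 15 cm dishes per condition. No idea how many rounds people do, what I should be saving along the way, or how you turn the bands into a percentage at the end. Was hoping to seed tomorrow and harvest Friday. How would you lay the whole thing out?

Seed tomorrow for 70% confluence Friday, giving vehicle or 1 µM palbo Thursday. Lyse in 0.5% NP-40 with protease and phosphatase inhibitors. Two dishes should suffice.

Split each lysate into four 500 µg portions: rabbit IgG, p21, p27 and both. Do three one-hour rounds at 4°C, each with 2 µg per antibody prebound to 20 µl fresh beads, then one with beads alone. Save input, all beads and an aliquot of every supernatant.

Blot equal supernatant fractions beside an input dilution series, using conformation-specific secondary to avoid IgG bands. Confirm over 90% p21/p27 removal, adding rounds if needed.

Percent bound is 100 × (1 − depleted CDK4/IgG-control CDK4), averaged over three experiments. What survives double depletion is "free", though that includes CDK4 bound to INK4 proteins or Hsp90/Cdc37.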